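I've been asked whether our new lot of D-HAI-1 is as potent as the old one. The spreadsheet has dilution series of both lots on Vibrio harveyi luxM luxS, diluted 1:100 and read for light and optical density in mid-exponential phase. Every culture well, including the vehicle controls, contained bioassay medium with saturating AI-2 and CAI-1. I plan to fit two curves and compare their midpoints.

What are these cells sensing at read time? HAI-1 can look almost inactive early on, when empty AI-2 and CAI-1 receptors keep phosphorylating the shared relay. Here both of those signals were supplied at saturation, so that concern doesn't apply, and extra endogenous CAI-1 should change little.

I'll proceed as planned: divide blank-corrected light by optical density, fit both curves, and report relative potency as EC50(old)/EC50(new) with a confidence interval. Response sizes differ between labs, so I'll confirm that the old lot rises clearly above vehicle and plateaus.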